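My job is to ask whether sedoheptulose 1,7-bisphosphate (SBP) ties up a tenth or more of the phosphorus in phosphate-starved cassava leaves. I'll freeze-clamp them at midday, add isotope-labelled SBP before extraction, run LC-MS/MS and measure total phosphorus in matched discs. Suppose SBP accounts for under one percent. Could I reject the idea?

Poor recovery is the obvious objection, but the standard goes in before extraction and tracks those losses. I am also assigning an entire signal to one source, and any unrecognised contributor would make that source look bigger. In EEG, summing the harmonics of a slow stimulus can credit sensation with activity caused by rating it.

Something comparable may well happen here. Around half of cassava's SBP signal fails to label in ¹³CO₂, which would matter if I were inferring enzyme regulation.

But I only need a ceiling. If the unlabelled material is real SBP outside the photosynthetic cycle, it still holds phosphorus and belongs in my sum. If it is some other compound, the true SBP share is smaller still. Neither possibility can lift one percent to ten. I'll use the whole peak, count two phosphorus atoms per molecule and, given that result, reject SBP as a major phosphorus store in these leaves.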